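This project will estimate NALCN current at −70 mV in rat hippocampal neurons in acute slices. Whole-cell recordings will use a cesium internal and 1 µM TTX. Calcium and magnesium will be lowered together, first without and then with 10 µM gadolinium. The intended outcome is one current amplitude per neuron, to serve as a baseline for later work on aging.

These data arise by subtraction, which retains every current that both responds to low divalents and is blocked by Gd³⁺, including leak through weak seals. In cultured mouse neocortical neurons, the result reverses near −60 mV, so its size at rest is not a dependable measure of NALCN. Whether this holds in hippocampal slices with cesium is unknown, and we will check.

We will apply 50 ms steps from −70 mV, covering −100 to −50 mV, and average the final 5 ms to obtain D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].

Responses that reverse well below 0 mV or contain time-dependent outward current will be classed as mixed and estimated as 0.7 × D(−100). Because this assumes ohmic NALCN alone, reversing at 0 mV, error in either direction is possible. Estimates will be unresolved if the most negative steps show decay or no plateau in D(V)/V. We will track seal stability and test identity by knockdown.

Where D(V) is linear and extrapolates to zero near 0 mV, we will report D(−70). Elsewhere, we will report it alongside the scaled estimate.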